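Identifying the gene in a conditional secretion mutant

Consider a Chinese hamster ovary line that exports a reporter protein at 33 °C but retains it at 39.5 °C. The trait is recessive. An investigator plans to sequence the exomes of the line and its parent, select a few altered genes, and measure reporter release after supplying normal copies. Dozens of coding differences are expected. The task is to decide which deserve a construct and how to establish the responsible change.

Candidate selection must allow for a missing protein as well as an unstable one. The traditional search retains only missense variants, on the assumption that heat inactivates an altered protein. It cannot find a truncated gene that the cell needs only at high temperature, and no later experiment on the shortlist will recover it.

Temperature sensitivity through complete loss is established for DIAPH3 in mouse FM3A cancer cells, where it disrupts division. The defect is pronounced at 39 °C but does not rise sharply at 37 °C. That example does not show whether hamster secretion genes behave similarly, so the following procedure tests both possibilities.

1. Collect homozygous variants absent from the parent, retaining truncations together with missense changes. Do not reject genes for being dispensable in standard culture.

2. Select genes connected with secretion in the broad sense, because mutants of a single gene need not stall at the same step. This is a practical filter whose performance relative to others is untested.

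3. Introduce wild-type cDNA or empty vector, and measure export at 33 °C and 39.5 °C. Demote any candidate whose cDNA is expressed but ineffective.

4. When a truncated gene rescues, immunoblot both lines grown at 33 °C. The antibody must recognize a region upstream of the truncation, or it will miss a shortened product. Such a product could be heat-labile, while its absence suggests a null.

5. Disrupt the gene in the parent at 33 °C. A temperature-dependent export defect that cDNA corrects demonstrates that loss suffices. Failing that, investigate the fragment or further mutations.

Partly functional alleles deserve priority when the same parent requires the gene at 33 °C, or when purified mutant protein loses activity on warming faster than parental protein. Without such evidence, put truncating and missense candidates into the same first round of rescue.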